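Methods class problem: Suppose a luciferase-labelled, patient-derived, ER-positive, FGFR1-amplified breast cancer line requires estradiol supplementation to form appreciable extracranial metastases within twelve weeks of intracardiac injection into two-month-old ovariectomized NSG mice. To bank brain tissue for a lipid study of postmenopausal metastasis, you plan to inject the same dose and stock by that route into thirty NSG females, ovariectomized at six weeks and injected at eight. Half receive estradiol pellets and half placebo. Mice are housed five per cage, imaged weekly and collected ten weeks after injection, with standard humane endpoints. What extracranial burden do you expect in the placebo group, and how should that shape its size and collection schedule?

We start by checking whether the stated estradiol dependence applies to our mice. The stock, dose, route and strain match, and eight weeks is essentially two months. Our ten-week collection falls inside the twelve weeks over which unsupplemented animals develop no appreciable extracranial disease.

Could our placebo mice still see enough estrogen to change that? Ovarian estradiol clears within hours, and we wait two weeks after surgery. Mice make little outside the ovaries, and that source was also present when the dependence was established. Even in mixed cages, hormone from treated cagemates would have to be excreted, eaten and survive first-pass metabolism, leaving a small fraction of a pellet's dose.

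Next we ask what could remove animals early. Extracranial tumours and estrogen-related urinary problems mainly threaten the supplemented arm, so neither justifies extra placebo mice. Brain growth is a separate matter, because dependence outside the skull does not tell us what happens inside it. However, weekly imaging will track head signal, and the humane endpoints cover neurological decline. Collecting earlier would shorten the time for brain lesions to grow, just to avoid systemic disease that we have no reason to expect. Collecting later would separate the arms in age and time since injection, complicating the lipid comparison.

We therefore expect little or no appreciable extracranial burden in the placebo group, and the risk of losing those mice to it before collection is low. We keep fifteen placebo animals and collect at ten weeks alongside the estradiol group, as planned.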